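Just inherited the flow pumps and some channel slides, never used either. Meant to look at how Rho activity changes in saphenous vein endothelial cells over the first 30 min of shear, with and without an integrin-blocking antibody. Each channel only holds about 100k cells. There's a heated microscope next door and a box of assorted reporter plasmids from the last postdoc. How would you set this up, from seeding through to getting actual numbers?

I'd image a Rho biosensor live, since 100k cells is too few for a pull-down and each channel then gives a full time course.

1. Look for a RhoA FRET sensor such as RhoA2G, sequence it and check the microscope has CFP/YFP optics. Otherwise, dTomato-2xrGBD works with confocal or TIRF.
2. Deliver it by lentivirus or electroporation into early-passage cells, keeping expression low.
3. Coat channels with 10 µg/ml fibronectin and seed to reach confluence in 48 hours, feeding daily.
4. Equilibrate medium and tubing in the incubator overnight, because bubbles strip cells. Practice on a spare slide.
5. Lower serum to 1 to 2% for a few hours. Add blocking antibody or isotype control at 10 to 20 µg/ml for 30 minutes, checking that cells stay attached.
6. At 37 °C with CO2 or HEPES, record five minutes of baseline, then 30 minutes of shear, imaging every 30 seconds with autofocus. Use the slide maker's conversion to set about 5 dyn/cm² for venous flow or 15 to mimic a graft.
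7. Subtract background, calculate FRET/CFP per cell and normalize to baseline. Compare edges too, since averages hide local changes.

Include no-flow and thrombin (1 U/ml) controls. Aim for 20 cells per channel on three separate days, using days as n. If imaging fails, try G-LISA on pooled channels.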